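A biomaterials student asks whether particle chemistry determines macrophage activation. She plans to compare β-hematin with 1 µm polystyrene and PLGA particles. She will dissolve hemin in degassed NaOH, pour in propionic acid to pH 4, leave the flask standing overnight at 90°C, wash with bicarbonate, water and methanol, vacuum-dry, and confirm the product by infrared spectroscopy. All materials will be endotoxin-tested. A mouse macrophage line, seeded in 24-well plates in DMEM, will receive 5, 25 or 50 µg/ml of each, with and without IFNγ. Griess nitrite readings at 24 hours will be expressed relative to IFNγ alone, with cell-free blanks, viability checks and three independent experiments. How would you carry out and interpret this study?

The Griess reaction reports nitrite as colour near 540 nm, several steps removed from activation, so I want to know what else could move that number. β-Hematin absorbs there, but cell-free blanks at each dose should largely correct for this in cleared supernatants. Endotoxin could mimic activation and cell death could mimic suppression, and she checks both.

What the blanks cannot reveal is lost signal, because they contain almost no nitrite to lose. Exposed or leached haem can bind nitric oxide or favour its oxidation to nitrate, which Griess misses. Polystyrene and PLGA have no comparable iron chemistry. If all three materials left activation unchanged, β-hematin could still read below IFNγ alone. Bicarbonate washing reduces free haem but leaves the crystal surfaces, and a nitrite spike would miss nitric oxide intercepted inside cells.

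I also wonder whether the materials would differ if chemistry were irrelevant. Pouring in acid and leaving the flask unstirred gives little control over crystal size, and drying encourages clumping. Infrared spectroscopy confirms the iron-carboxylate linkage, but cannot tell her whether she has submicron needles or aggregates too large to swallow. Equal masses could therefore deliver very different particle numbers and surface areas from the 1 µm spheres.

Which form is her recipe likely to give? Sudden acidification starts many crystals at once, so I expect clumps of very small ones. Even a 1 µm clump could expose far more surface than a solid bead and stimulate more per microgram. Dispersing it would not enlarge the crystals, and dividing by area assumes a proportional response that nobody has checked. This worries me more than scavenging, which could only lower the β-hematin signal, whereas small crystals could create an apparent chemical stimulation.

I would therefore change the synthesis, adding acid dropwise with stirring over about 20 minutes and annealing more gently, near 70°C. I would then check each batch by scanning electron microscopy and powder diffraction, remaking it unless individual crystals are near 1 µm and the peaks are sharp. Only then would I run her comparison, with shape remaining a caveat.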